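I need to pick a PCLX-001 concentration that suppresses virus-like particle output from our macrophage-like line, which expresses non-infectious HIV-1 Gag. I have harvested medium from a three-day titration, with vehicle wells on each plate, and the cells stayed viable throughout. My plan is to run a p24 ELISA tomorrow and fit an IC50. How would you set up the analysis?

The p24 in those wells comes from both released particles and soluble Gag. Blocking myristoylation stops assembly, yet unassembled Gag apparently still exits, so your ELISA could rise, perhaps threefold, while particles disappear. Fit the IC50 to pelleted Gag instead. Clear each sample at 3,000 g for 10 minutes, keep an ELISA aliquot, and spin the rest through 20% sucrose at roughly 120,000 g for one hour at 4°C. Blot equal proportions of the pellets and divide by vehicle. Report total p24 separately, since the evidence for its rise comes from one line.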